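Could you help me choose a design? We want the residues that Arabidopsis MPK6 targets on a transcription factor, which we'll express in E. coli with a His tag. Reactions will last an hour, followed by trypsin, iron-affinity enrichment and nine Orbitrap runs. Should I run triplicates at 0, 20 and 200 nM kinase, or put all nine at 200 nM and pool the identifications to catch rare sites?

Pooling would credit everything you ever detect to one ingredient. When a method concentrates faint signals, repeated sampling collects rare background along with rare products. The list keeps growing, and nothing in it tells you which is which.

In your case, that background would be phosphosites that show up without MPK6. Bacterially expressed substrates can yield them sporadically, sometimes making up half the list. The host, contaminating kinases and carryover are all candidate sources. Experience varies between laboratories, and for your protein this is only a suspicion, but if it holds, nine pooled runs would send you off mutating residues that MPK6 ignores.

Take the concentration series, because its zero point tests that suspicion. Keep all three zero replicates, and give them the same substrate batch, ATP and hour of incubation. Spike every tube with β-casein before digestion, process them alike and inject from zero upwards. Count how often each site appears at each concentration, then extract its normalised peak area from all nine runs, including those with no identification. Assign it to MPK6 only if it rises reproducibly above the zero samples. If it is present at zero and seems to increase, call it a possible target until the rise clearly exceeds replicate scatter.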